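It is tempting to read all the RNA signal on a nitrocellulose blot of crosslinked complexes as protein-bound RNA. Yet some membranes retain RNA even without crosslinking, making the estimate too high. Nobody has established why. The transferable point is that a support's intended job doesn't limit what it holds.

Exercise.

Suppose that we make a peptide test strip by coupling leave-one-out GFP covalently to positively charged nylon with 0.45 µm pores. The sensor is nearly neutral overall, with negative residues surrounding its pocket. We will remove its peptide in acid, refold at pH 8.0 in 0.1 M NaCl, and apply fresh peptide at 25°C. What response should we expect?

Solution. Nylon, like nitrocellulose, may hold more than intended, although the mechanisms need not match. Here a local negative patch faces a positive membrane, so overall neutrality offers no protection. If the vacant pocket sticks down, the error will run opposite to the blot's: the strip will stay dim, and samples containing peptide will seem to lack it.

This prediction is a suspicion drawn from positively charged Ubx protein fibers, which appear to obstruct the same pocket. Those fibers sense peptide again if stripped and refolded in 1.0–1.25 M NaCl, with 0.5 M ineffective and 1.5 M spoiled by background. Prepare paired strips across 0.5–1.5 M, at 0.25 M intervals in both baths. Give peptide to one of each pair, and select the salt concentration yielding the largest fluorescence ratio.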